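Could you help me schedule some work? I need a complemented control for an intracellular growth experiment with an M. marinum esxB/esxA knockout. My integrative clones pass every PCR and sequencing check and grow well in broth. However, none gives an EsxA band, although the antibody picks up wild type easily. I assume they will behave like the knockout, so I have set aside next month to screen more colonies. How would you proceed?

I would use that month to test the clones you have, and my working prediction is that they will grow roughly like wild type. The amount of EsxA needed inside cells seems small enough to escape a western. Your positive control does not show that the antibody sees such amounts, and expression in broth may differ from expression during infection.

Name two or three verified clones now, and report them whatever happens. Run them with wild type and the knockout in three or more independent infections, checking that initial loads match. In Dictyostelium, track bacterial fluorescence at 25°C for about three days.

Fix the endpoint beforehand and convert readings to fold change from the start. For each experiment, divide the complement's advantage over the knockout by wild type's advantage over the knockout. Values consistently approaching one support complementation. If rescue fails, check the envelope lipid PDIM by thin-layer chromatography before blaming expression.

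My prediction rests on little direct evidence, and some bandless clones may fail. Only the infection will tell you whether yours work.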